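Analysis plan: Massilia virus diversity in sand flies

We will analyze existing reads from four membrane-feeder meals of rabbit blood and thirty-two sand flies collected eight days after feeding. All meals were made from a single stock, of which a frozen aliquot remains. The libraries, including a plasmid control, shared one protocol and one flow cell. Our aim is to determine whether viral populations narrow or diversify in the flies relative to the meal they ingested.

Baseline validation will precede any comparison of diversity. Blood may oxidize viral RNA and create batch-specific G>U errors, which could mimic narrowing or conceal diversification. Shared processing cannot cancel earlier damage, and the plasmid never contacted blood.

We will call variants per sample at matched depth, retaining rare calls. All twelve substitution types will be counted in the orientation of the genomic RNA, with G>U and C>A kept separate. Each X>Y rate will equal Y observations at consensus X positions divided by their summed depth.

We will compare these spectra across meals and flies and map calls by type. Dispersed, rare G>U enriched only in meals will suggest damage, whereas enrichment everywhere will prompt a review of library preparation. Because oxidation is inferred from sparse evidence in another system, comparable spectra will receive no correction.

An affected meal will be replaced by an unaffected meal or the sequenced stock. If neither is usable, G>U calls in the affected frequency range will be excluded from meals and flies alike and marked uncertain. We will report mean per-site diversity, 1 − Σp² for allele frequencies p, with and without G>U, and assess whether meals agree better and differences from flies remain.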